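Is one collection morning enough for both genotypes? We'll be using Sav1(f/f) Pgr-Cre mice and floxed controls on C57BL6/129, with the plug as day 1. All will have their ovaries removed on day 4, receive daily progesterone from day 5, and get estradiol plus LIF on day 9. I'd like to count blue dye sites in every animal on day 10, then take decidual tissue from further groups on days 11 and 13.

Yes, collect them together. These mutants need a shifted schedule in an ordinary pregnancy, where the uterus approaches receptivity about a day late and LIF has to be given on day 5. Your animals will instead be held in diapause with progesterone and reactivated on day 9. Under that regimen, mutants and identically treated controls attach on the same schedule, so matching the calendar day also matches time since attachment. Inject both genotypes on day 9, count sites on day 10, and take decidual tissue on days 11 and 13 as planned.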